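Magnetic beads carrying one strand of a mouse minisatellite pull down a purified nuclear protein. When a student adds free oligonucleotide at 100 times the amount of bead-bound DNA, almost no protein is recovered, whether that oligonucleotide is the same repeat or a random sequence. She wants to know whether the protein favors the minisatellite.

Question 1. Has she shown that binding is nonspecific?

No. Abundance offsets weak affinity, so even a tenfold poorer competitor can capture about 90% of the protein at this dose.

Question 2. What would titrating the random oligonucleotide still miss?

It would miss tighter binding to the complementary strand or duplex, since neither is present.

Question 3. What should she do?

She should measure dissociation constants directly, for instance by surface plasmon resonance, for both strands, the duplex, and scrambles of equal length and composition. Ratios of these apparent constants quantify any preference.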